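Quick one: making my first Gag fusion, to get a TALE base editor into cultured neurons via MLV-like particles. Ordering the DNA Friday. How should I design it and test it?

I'd order CMV-driven MLV Gag, nuclear export signals, an MLV protease site, then the editor, with one plasmid per half if it's split. Human codon-optimize the fusion's Gag, since native gag can limit editor supply, and leave the helper unchanged. The gain for TALE editors is uncertain, but it's cheap now. Diversify the TALE repeat codons and screen the whole transcript for splice sites, because gag can splice into cargo. Put the NLS or mitochondrial targeting signal after the cleavage site.

Transfect HEK293T cells with about 1.1 µg total fusion, 3.4 µg Gag-Pol and 0.4 µg VSV-G per 10 cm dish. Harvest at 48 hours, filter through 0.45 µm PES and concentrate 100-fold.

Tag each half and blot lysates and particles, since p30 alone doesn't show loading. Titrate on Neuro-2a cells for mouse targets, then neurons, sequencing after a week. Order unfused editors too, as positive controls and for an mRNA fallback.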